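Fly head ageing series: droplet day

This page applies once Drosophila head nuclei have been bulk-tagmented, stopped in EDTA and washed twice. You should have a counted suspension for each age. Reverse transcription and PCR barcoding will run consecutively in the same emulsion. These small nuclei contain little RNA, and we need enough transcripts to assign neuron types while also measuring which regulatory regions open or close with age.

1. Set MgCl₂ to 4 mM, calculating all amounts for the final droplet. This improves RNA capture, but on its own it reduces the ATAC fraction of reads in peaks (FRiP).
2. Before loading, mix in 1 µM decoy duplex that our primers cannot amplify. Washing seems to leave some Tn5, which would otherwise resume cutting genomic DNA upon lysis.
3. Also mix in 0.5 µM blocker complementary to the Tn5 adapter, to stop loose adapters priming. Its 3′ end must be blocked so that polymerase cannot extend it.
4. Incubate at 42°C for 90 minutes, and fill gaps before denaturing so that ATAC fragments can amplify. Longer incubation can trade FRiP for RNA.
5. On first use, split one suspension into 2 mM, unsupplemented 4 mM, and 4 mM with each additive and with both, because the recipe comes from mouse work. At equal depth, accept FRiP near the first condition with UMIs matching the second.
6. Filter cross-modality reads by the constant sequence after the barcode, but still report FRiP, because genomic background passes this filter.
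7. Retitrate whenever Tn5 load or primers change, watching for inhibition of barcoding by the blocker.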